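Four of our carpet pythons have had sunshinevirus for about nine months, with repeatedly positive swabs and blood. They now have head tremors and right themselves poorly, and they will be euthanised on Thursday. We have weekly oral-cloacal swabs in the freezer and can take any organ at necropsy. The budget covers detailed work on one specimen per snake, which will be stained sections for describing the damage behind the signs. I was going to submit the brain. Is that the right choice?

Submit the brain, taking care to include the hindbrain, where lesions are most expected. Remove it promptly and gently, fix it in about ten volumes of 10% neutral buffered formalin, and request sections at several levels. Send each snake's clinical history and PCR results with it.

Brain becomes a poor choice when the aim is to grow virus from a python infected for months. Even a clearly damaged brain may then yield nothing, so cultures are better spent on a filtered swab with a high qPCR load and on pooled liver and kidney. Your specimen, however, is going for stained sections. Nothing in that examination depends on recovering live virus, and the damage itself is what you want to see. Tremors and poor righting point to the nervous system, so following the signs is correct.

Ask the pathologist to record the type, distribution and severity of the lesions, and compare these with each animal's signs. Your repeated swab and blood results already support established infection, so go ahead on Thursday as planned.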